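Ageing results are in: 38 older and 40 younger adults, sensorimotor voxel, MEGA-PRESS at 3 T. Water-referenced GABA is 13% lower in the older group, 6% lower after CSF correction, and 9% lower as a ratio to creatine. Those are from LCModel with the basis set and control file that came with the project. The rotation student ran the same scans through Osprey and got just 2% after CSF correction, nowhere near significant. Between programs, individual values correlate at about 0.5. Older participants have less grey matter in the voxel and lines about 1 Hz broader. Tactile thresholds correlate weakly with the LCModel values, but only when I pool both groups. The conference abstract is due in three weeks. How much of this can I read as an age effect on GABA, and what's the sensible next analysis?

You can't yet claim an age effect on GABA itself. CSF explains about half the difference, and the remaining 2 to 6% could reflect grey matter loss or fitting. The creatine ratio doesn't settle it, as creatine can rise with age.

I'd work in this order:

1. Check the inherited LCModel setup. The basis should match your sequence and TE. Compare baseline and 3 ppm macromolecule handling with Osprey's, and compare GABA+ in both. Correlations around 0.5 between programs are common. Overlay each group's mean data, fitted components and baseline. Prefer a fit where GABA+ doesn't spread over 3.2 ppm and the baseline doesn't rise under 3.0 ppm, even if its residual is larger, since either can tidy the fit while biasing GABA+.

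2. Apply identical tissue and water relaxation corrections to both outputs, without double-counting LCModel's water assumptions. Add alpha correction (0.5) for grey matter, using a common reference for both groups.

3. Exclude poor spectra blind to age, then estimate the group difference with and without linewidth as a covariate.

4. Broaden the younger spectra by 1 Hz, match the noise and refit. If that reproduces the drop, fitting bias is likely.

5. Regress tactile thresholds on GABA plus group, since age alone could produce the pooled correlation.

Choose the primary pipeline before rerunning, and report both with confidence intervals, as 2% and 6% may be compatible. If time runs short, write that voxel GABA was lower in older adults, but the difference shrank after CSF correction and its size depended on the software.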